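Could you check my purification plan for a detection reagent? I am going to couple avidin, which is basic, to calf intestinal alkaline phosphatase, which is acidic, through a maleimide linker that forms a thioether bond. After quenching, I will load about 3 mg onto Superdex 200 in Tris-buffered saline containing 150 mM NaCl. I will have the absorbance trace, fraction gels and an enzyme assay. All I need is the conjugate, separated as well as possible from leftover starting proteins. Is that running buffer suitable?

The thioether bond settles the choice of buffer. Your proteins will be covalently joined, and salt cannot break that link, so Tris-buffered saline is suitable.

An acidic protein paired with a basic one would need more thought if attraction between their charges were all that held them together. Adenovirus C5 hexon and human lactoferrin are such a pair, surviving gel filtration at 5 mM NaCl and largely separating at 10 mM. When binding of that kind is suspected, it is worth comparing nearly salt-free buffer with the usual one. You have no such binding to preserve. Low salt could even encourage uncoupled avidin to cling to your product or stick to the resin.

1. Equilibrate the column in your planned buffer, including any metal ions you normally supply for the phosphatase. Tris is a good choice here because phosphate inhibits this enzyme.

2. Run a little of each starting protein separately, so that you know where the leftovers will appear.

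3. Spin the quenched reaction to remove particles, and keep a sample for the gel. Load the rest in a small volume, since a large injection will blur neighboring peaks.

4. Collect narrow fractions. Expect the conjugate ahead of the starting proteins, possibly overlapping free phosphatase, with any very large crosslinked material near the void volume.

5. Run the fractions on SDS-PAGE beside the starting materials. Both proteins have several subunits, and those that are not themselves crosslinked can separate in SDS. Look for new, heavier bands, and do not expect a single band even from good conjugate.

6. Assay the fractions for phosphatase activity, and check that this activity is captured on a biotin-coated surface. That shows that both functions are present in one product.

Pool the active conjugate fractions, leaving out the void material and the trailing edge, and keep 150 mM NaCl throughout.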